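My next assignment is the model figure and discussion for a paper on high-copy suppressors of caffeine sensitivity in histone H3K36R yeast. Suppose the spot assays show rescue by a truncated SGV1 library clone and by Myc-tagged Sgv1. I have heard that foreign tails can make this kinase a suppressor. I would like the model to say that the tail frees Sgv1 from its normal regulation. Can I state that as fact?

No, I can't. A vector-derived or Myc tail is known to make Sgv1 suppress in this setting, where the wild-type gene fails. The reason is less certain. The tail might disturb regulation, or it might simply change how much protein accumulates. Spots cannot distinguish those explanations.

Before drawing anything, I need to establish which of our alleles rescue. Both starting plasmids have altered termini, so their agreement cannot support an arrow labeled "more wild-type Sgv1".

First, I will sequence both junctions of the library clone, translate the frame entering the vector to its first stop, and record the residues lost and gained.

Second comes the control that matters most, and it works whichever explanation is right. I will clone full-length, untagged SGV1 with its native promoter and 3′ UTR into the same vector. It goes on the same caffeine plates as empty vector, the library plasmid and the Myc version. Comparable rescue would support ordinary dosage suppression, though here I expect failure.

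Third, that failure would not by itself implicate the tail, since the library plasmid also differs in insert boundaries and 3′ UTR. From the wild-type clone I will rebuild the exact library variant and make a full-length version with an unrelated tail, holding promoter and UTR constant. If both rescue, I can say plainly that altering the terminus causes suppression.

Fourth, I will compare tailed and untagged protein levels before suggesting altered function. That needs detection that recognizes both forms, so an anti-Myc blot won't do.

Fifth, if the figure is to show rescue requiring kinase activity, I will put known inactivating substitutions into a suppressing construct and the library plasmid. I must confirm that those proteins still accumulate before interpreting lost rescue.

I will build the figure around the exact alleles that suppress, and present disturbed regulation in the discussion only as a possible explanation.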